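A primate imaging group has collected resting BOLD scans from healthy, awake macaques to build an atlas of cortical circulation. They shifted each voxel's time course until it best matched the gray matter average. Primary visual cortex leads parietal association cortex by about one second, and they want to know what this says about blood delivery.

**Does blood reach parietal cortex a second later?**
Probably not. Arrival differences are small, so the lag most likely reflects a slower local hemodynamic response.

**How could they check?**
They should drive visual cortex synchronously with a wide-field checkerboard and correlate its lag map with the resting map there. Agreement shows that the pattern needs no traveling trigger. Checking matters because the human evidence is limited and mixed across labs, and macaques may differ.

**Would removing the global signal eliminate the lag?**
They should not expect it to, because individual network signals carry similar delays.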